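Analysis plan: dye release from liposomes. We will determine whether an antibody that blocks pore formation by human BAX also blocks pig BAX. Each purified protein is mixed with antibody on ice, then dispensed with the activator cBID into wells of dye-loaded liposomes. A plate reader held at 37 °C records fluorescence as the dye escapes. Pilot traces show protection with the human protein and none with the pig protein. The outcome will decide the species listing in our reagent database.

The pig pilot will be classed as inconclusive. A slowly binding ortholog may leave the ice mostly free and form pores before the antibody catches up, and escaped dye cannot be recovered. The human control does not exclude this.

The primary analysis will use protein incubated with antibody for 30 minutes at 37 °C before cBID is added. Both species will also be pre-incubated on ice in parallel. Equally warmed wells without cBID, with and without antibody, will reveal activation by heat. If warming alone activates or damages the protein, that condition will be excluded.

Inhibition will be calculated as 1 − (release with antibody/release without antibody), after subtracting matched backgrounds. Native gel shifts will measure binding after each pre-incubation. Evidence for this temperature effect comes from a single antibody against BAK, so we will accept the explanation only if binding and inhibition rise together.

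If inhibition is partial, we will lengthen pre-incubation until binding plateaus, then increase the antibody concentration. The database entry will state temperature, duration and concentration.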